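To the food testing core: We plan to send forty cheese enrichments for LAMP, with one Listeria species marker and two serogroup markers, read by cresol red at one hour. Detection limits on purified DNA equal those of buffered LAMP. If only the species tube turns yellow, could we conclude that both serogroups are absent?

Your score depends on a side effect of amplification, and a process can occur without producing enough of its side effect to be seen. Drug screens against the parasite Theileria meet this problem: parasite numbers can fall while host cell growth, the usual proxy, continues unchanged.

Your proxy is falling pH, so you could exclude a serogroup whose DNA had amplified. In shrimp extracts this can affect a single primer set that looks fine on purified DNA. In cheese we can only suspect it.

Please report "not detected by colour, unconfirmed" until we retest by qPCR. Also send Listeria-free cheese. We will spike it with 1 to 10,000 CFU per portion, enrich it, and compare colour, gel and qPCR for each target. Those that match qPCR can then go without routine confirmation.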